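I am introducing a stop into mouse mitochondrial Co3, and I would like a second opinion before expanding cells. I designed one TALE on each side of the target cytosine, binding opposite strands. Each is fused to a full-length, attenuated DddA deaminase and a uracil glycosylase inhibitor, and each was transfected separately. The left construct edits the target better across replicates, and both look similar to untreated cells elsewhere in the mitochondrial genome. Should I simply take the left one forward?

Yes, take the left one. You would have an assignment to reconsider if the deaminase were split at G1333 between two TALEs. There, a central cytosine is usually edited best with the C-terminal half bound to the opposite strand and the N-terminal half bound to its own. Each of your constructs carries the whole enzyme, so there are no halves to exchange, and your direct comparison answers the question. With other positions already near background, you also have no reason to reduce expression. Expand the cells and confirm their genotype.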